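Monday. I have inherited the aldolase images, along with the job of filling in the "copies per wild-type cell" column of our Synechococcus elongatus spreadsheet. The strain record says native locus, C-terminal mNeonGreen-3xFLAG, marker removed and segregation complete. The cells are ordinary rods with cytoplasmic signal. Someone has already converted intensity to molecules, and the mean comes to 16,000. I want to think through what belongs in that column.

The 16,000 describes the engineered cells. I could just add symmetric error bars for the tag, but its effect has an expected direction: in this species, this fusion tends to halve abundance, central metabolic enzymes included. I should move the estimate itself. Dividing by a tagged-to-wild-type ratio of 0.5 gives 32,000, so I will enter that as provisional. The factor is thinly supported, and aldolase could be unaffected. To settle it, I would grow both strains in parallel and compare their shared aldolase peptides by mass spectrometry, normalized to the bulk proteome.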